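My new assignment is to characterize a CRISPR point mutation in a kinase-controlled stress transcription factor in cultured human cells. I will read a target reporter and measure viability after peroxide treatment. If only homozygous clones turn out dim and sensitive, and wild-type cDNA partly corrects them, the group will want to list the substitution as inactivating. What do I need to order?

I need siRNA for the edited cells as well as the parental ones, plus nontargeting controls and two independent knockouts. Recessiveness and partial correction would also fit an active repressor, as they do in a worm factor, so I should check for that here. I will read reporter and viability separately, with and without peroxide.

If knockdown brightens the mutant, I will blame its protein and use the knockouts to define normal function. If nothing moves, I will verify depletion. If depletion is good and the mutant is no worse than the knockouts, I will list it as inactivating.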